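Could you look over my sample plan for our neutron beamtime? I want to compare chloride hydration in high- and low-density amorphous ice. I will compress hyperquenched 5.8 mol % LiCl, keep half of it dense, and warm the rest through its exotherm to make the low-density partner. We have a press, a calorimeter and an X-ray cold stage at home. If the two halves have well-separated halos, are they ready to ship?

Two well-separated halos tell you that the structure changed, but they cannot tell you how. Your glass shifts its halo nearly as far as water does while apparently just shedding densification, so the warmed half may not be low-density amorphous ice. Labs disagree in their results here, so test your own material before shipping.

Take spare compressed glass and a pure-water reference to 175 K at 1.9 GPa. Unload to 0.15 GPa at 140 K and quench to 77 K. Heat each at 30 K/min at ambient pressure, concentrating on the first run, because a strong 140 K transition on reheating does not identify the mechanism. Water should display a separate glass transition near 120 K. If it does, and your sample displays only one large step, that points to relaxation.

Next, watch the halo on your cold stage as the temperature rises. Water's briefly doubles as it jumps. A gradual slide could conceal overlapping halos, so count it only alongside matching calorimetry.

Keep your proposed sample names if each state has its own glass transition. With no lower transition and a sliding halo, frame the experiment as hydration in densified and probably relaxed glass.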